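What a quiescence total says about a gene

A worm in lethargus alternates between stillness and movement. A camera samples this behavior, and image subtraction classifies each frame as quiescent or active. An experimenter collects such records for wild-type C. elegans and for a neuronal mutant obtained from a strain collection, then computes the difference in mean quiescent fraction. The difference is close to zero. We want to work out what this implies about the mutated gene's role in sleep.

Genotype and outcross the mutant before interpreting that difference. To see why, let g be the mutation's effect in a wild-type background, and b the effect of the stock's other variants in the mutant. Then

observed difference = g + b + sampling error.

Replication shrinks only the last term. If b opposes g, a real deficit disappears. This happens in stock-center ceh-17(np1), where fln-2(ot611) or another variant hides reduced quiescence. Backcrossing drives b toward zero, without identifying its source. Therefore, check fln-2 in all strains and crossing males, recover the mutation without ot611, and record wild type, stock and outcrossed animals together.

Averaging loses further information. With mean sleep and motion bout durations S and M,

quiescent fraction ≈ S / (S + M).

Shuffling the sleep bouts leaves this unchanged, so totals cannot show whether longer activity brings longer sleep. Fit

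sleep duration = intercept + slope × preceding motion duration,

and test whether slope depends on genotype, grouping bouts by animal. The positive wild-type relationship is impaired in both ceh-17 backgrounds.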